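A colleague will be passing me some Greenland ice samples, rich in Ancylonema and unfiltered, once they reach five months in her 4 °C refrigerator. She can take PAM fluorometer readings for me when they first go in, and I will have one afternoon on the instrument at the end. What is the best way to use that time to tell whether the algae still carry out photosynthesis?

The obvious move is to take a quick Fv/Fm and accept a decent value. Here that would mislead you, because these mixed samples read about 0.5 after five months at 4 °C while showing no measurable electron transport through photosystem II. A dark-adapted flash never tests sustained flow.

Spend the afternoon on rapid light curves, and ask your colleague to run them at the outset too. After 5 or more minutes of darkness, read Fv/Fm and put the same sample through nine steps of 20 seconds, from 0 up to 3,480 µmol photons m⁻² s⁻¹. That takes just three minutes of steps. Work out rETR = 0.5 × E × (Fm′ − F)/Fm′ for every irradiance E, then compare your maximum with hers.

Bring a filtered blank and active algae diluted to your samples' raw fluorescence to check any flat trace. Try denser cells and softer steps first if you get one. Flatness alone won't tell you the cells are dead.

Write "variable fluorescence persists" for a ratio alone, and call a sample active only when you can measure transport.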